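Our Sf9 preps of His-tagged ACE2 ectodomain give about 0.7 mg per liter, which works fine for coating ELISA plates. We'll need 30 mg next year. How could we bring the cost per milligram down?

I'd check for tag loss before scaling up. At your present yield, 30 mg means about 43 liters of culture, so medium and labor will dominate the cost.

1. Blot equivalent amounts of medium, flow-through, eluate and cell pellet with anti-ACE2 and anti-His. ACE2 is a carboxypeptidase, and the full ectodomain can trim off its own C-terminal tag in Sf9 culture, giving strong ACE2 but weak His signal. If so, introduce T371W, which blocks the substrate pocket and can raise recovery roughly tenfold. Coating rarely needs activity, but if yours does, try an N-terminal tag. If tagged ACE2 flows through, the medium may be stripping nickel, so diafilter it first or use a resistant resin such as Ni Sepharose excel.

2. If expression itself is low, test your virus in High Five cells, which often secrete several times more than Sf9. Infect 50 mL cultures at 1.5 to 2 million cells/mL with low-passage virus at an MOI of 2 to 5, and compare harvests at 48 and 72 hours. Later harvests risk proteolysis and tag loss.

3. If you have a CO2 shaker, pilot transient expression in Expi293F or similar cells alongside. ACE2 commonly gives 10 mg/L or more there, reducing the job to a few liters. Use a CMV vector, about 1 µg of DNA and 3 µg of PEI per mL of culture, and harvest around day five. PEI is much cheaper than proprietary transfection reagents.

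4. Use less per plate. Titrate the coating from 0.5 to 4 µg/mL and try 50 µL per well or half-area plates, which could halve your requirement.

5. Make one or two large batches, reuse the resin, and skip gel filtration if the nickel eluate performs equally well. Store single-use aliquots at −80 °C.

Compare the pilots by cost per purified milligram, including your time. Before switching, run old and new protein side by side in the ELISA, because a mutation or another host's glycosylation could alter binding. If the assay is already validated, staying with insect cells may save more in revalidation than you would gain in yield.

Also get a bulk quote for 30 mg from a contract supplier, which may win if you would otherwise need new equipment.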